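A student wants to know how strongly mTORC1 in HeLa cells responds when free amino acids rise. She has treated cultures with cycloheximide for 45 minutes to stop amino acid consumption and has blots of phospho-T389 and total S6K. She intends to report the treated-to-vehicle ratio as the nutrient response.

Consider how that ratio arises. Phosphorylation depends on both amino acids and inhibitors of mTORC1, including the GATOR1 subunit NPRL2. With synthesis rate s and decay constant k, NPRL2 abundance follows dN/dt = s − kN. Cycloheximide brings s close to zero, giving N/N₀ = 2^(−t/half-life).

Tagged, overexpressed NPRL2 has a half-life near 15 minutes, which would leave one eighth at harvest. Two inputs may therefore have changed, and one ratio cannot assign the effect to amino acids alone.

The solution is to vary amino acids without blocking synthesis. Withdraw them for 50 minutes, restore normal medium concentrations for 10, and compare phospho-T389/total S6K with that of mock-treated starved cells, holding serum and glucose fixed.

If the drug is essential, the same equation supplies a check. Sample treated and vehicle cultures at 0, 5, 10, 15 and 30 minutes. Plot ln(loading-normalized NPRL2) against time, so that half-life = −0.693/slope. Unless measured amino acids and phosphorylation rise before NPRL2 declines, claim only a response to translation inhibition. Native NPRL2 may decay more slowly, and its loss is not proven to cause activation, so the equation cannot correct her ratio.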